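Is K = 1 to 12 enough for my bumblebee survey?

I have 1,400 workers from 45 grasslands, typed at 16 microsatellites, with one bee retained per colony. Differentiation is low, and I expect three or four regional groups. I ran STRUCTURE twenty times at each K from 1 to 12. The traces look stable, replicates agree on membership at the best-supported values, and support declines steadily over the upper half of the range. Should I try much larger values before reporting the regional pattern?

No, your range is reasonable for that question.

Values in the hundreds can be necessary when clustering a large sample of individuals in BAPS. There, the number you enter is a ceiling, and it also controls how finely the sample is split before the search begins. A low ceiling can repeatedly hide small, weakly differentiated groups, even when the answer lies well beneath it.

You used STRUCTURE, which holds K fixed within each run. Entering 500 would fit a model with 500 ancestral populations. It would not provide a finer starting point for finding a handful, so the reason for going that high is absent.

Carry on in the usual way. Plot the estimated log probability of the data against K, align cluster labels across replicates, and inspect the membership plots for the best-supported values and their neighbours. Check that the groups make geographical sense, remembering that uneven sampling and isolation by distance can affect them. Then report the range tested, the model, the chain lengths and how you chose K.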